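A geneticist who deletes noncoding DNA and sees a nearby gene change will naturally assume that the DNA regulated it. But deletions can also remove transcription stop signals, letting RNA run on into the neighbour. That stray transcription possibly produces the change.

An immunologist may likewise assume that antibodies blocked by restoring a missing sugar on HIV's envelope protein must recognise the bare patch. Yet the mutation can also block antibodies to the site next door. Each alteration reaches beyond its target, and the target is held responsible for everything.

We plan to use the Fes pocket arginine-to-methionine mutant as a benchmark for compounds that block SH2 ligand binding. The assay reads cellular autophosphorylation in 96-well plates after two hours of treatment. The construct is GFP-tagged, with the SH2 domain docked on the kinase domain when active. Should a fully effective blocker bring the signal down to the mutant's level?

Here binding is the target, like the deleted DNA or the bare patch. The docking surface is the bystander, like the stop signals or the adjoining site. If the mutation weakens docking and a compound does not, the benchmark will promise too much inhibition, and we could discard good blockers.

Do not count on a match. This mutant's SH2 domain folds, but its kinase-activating surface is perturbed even without ligand. That could account for anything from none to all of its lost activity, so qualify any benchmark mutant first.

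1. List the interface residues from the active-state structure.
2. Record ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant SH2 domains at the same pH, salt, temperature and concentration.
3. Flag lost peaks and shifts about two standard deviations above background, and map them onto the structure.
4. If interface residues are flagged, set no pass mark from that mutant, and screen other pocket substitutions in the same way.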